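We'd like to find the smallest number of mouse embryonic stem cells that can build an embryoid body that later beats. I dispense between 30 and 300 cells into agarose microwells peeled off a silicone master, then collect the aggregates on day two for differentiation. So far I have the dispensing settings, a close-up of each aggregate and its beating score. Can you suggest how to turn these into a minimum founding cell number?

A seeding count from a molded microwell gives only the most cells that could have founded the aggregate. Peeling gel off a master can leave rough walls that physically hold cells, although agarose is non-adhesive. Perhaps a tenth to a half can be caught, and most of them would still be there on day two. Your apparent minimum could thus be up to double the real one.

Repeat the doses around your threshold. Establish delivery by counting roughly ten dispenses per dose, stirring throughout. Once cells have gathered, take image stacks from the rim downward in several wells from every casting, since close-ups omit the walls. Founding number equals delivered cells minus those outside the aggregate. Verify it by counting nuclei in spare aggregates promptly, because stem cells divide quickly.

Relate beating to that measured number, and list the seeded number separately, with standard deviations, wells examined and timing. The loss range is tentative and cannot repair your old data. Express that threshold as cells seeded, with incorporation unmeasured.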